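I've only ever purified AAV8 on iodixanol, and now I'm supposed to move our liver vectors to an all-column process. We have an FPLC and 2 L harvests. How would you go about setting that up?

I'd use affinity capture followed by anion exchange, which takes over iodixanol's job of removing empties. Establish capture first, then develop polishing on small portions of that eluate.

Process both cells and medium, since much AAV8 is released. Lyse with 0.5% Tween 20, digest with 25 to 50 U/mL Benzonase and 2 mM MgCl2 for an hour at 37°C, then bring NaCl to about 400 mM. Clarify and filter to 0.2 µm. Tenfold concentration by 100 kDa tangential flow filtration saves hours of loading.

Load 1 to 5 mL of POROS AAVX or AAV8 resin, sized by total capsids, with one to three minutes of residence time. Wash with buffered saline and elute with 100 mM glycine, pH 2.5 to 3, straight into a tenth volume of 1 M Tris, pH 8.5. Keep 0.001% poloxamer 188 in everything.

Dilute below 3 mS/cm in 20 mM Tris, pH 9, with 1% sucrose. Use the same buffer plus 10 mM MgCl2 for equilibration, washing and the gradient. Load a Q monolith at roughly 2e13 capsids per mL and run 0 to 250 mM NaCl over 50 column volumes. Collect the main full peak after the empties, with A260/A280 around 1.3, neutralize, exchange into formulation buffer and sterile filter. The magnesium helps resolve a third, later peak. Leave that out, since it mixes empties with fulls that have exposed VP1 N termini and may be less potent.

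Before switching, split a harvest against iodixanol and compare genome recovery, fullness, purity, endotoxin and liver expression. Expect somewhat more empties, and keep iodixanol for constructs that separate poorly.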